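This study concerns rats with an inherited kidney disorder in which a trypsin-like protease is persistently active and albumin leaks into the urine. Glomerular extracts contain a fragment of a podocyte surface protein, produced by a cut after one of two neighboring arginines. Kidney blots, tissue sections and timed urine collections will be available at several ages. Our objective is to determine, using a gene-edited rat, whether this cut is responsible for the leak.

The primary allele will carry glutamine at the mapped P1 arginine only. We will retain the adjacent arginine unless substantial cleavage persists, because replacing both may add little resistance while causing leakage through loss of function.

Allele qualification will precede any rescue analysis. Homozygotes free of the disorder will be compared with wild-type, substrate-knockout and protease-knockout rats on survival, histology and urinary albumin. Similarity to the substrate knockout will exclude the allele, however normal its expression, localization and dimerization. Similarity to the protease knockout will suggest a requirement for physiological cleavage.

Cleaved-to-intact ratios (r) will come from a shared kidney blot. We will report suppression as (r_disease − r_knockin) / (r_disease − r_healthy), with the knock-in measured on the disease background.

Rescue will be evaluated at an age preceding the allele's own abnormalities. A negative result will prompt measurement of substrate abundance and deletion of the protease in edited, affected rats. Recovery at unchanged cleavage will point to another protease activity.

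The design is extrapolated from one mouse protein, so we will not assume that the single substitution is harmless.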